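Two surface proteins, CD25 and CD127, together mark mostly conventional helper T cells in blood. In breast tumours, cells bearing both can resemble regulatory T cells, possibly because they are converting. Keeping the blood rule there exaggerates how many clones the two lineages share.

Likewise, the macrophage marker F4/80 also stains dendritic cells in the brown fat of chilled mice. These probably supply most of the dividing cells in the stained pool, so macrophages get credit for another cell's proliferation. Both labels are trusted beyond where they were checked.

**Exercise**

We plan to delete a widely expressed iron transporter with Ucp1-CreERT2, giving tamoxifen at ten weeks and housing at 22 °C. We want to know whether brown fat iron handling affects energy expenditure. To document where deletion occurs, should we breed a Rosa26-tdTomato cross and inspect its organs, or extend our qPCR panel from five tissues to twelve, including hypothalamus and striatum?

**Solution**

One promoter defines which cells are altered throughout an animal. Such labels often include populations that nobody examined, whose effects are then assigned to the intended one. Here Ucp1 is the label, and brown fat would receive the credit.

Choose the cross. This driver can recombine in a small fraction of choroid plexus cells, inside the brain's ventricles, while target mRNA stays unchanged in hypothalamus, striatum and peripheral organs. Twelve plausible tissues can miss that as easily as five. Match age, dosing and temperature, survey under a fluorescence stereomicroscope, and section the brain with the plexus intact. Then dissect each fluorescent site and test for the recombined transporter allele. Name the choroid plexus when reporting specificity.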